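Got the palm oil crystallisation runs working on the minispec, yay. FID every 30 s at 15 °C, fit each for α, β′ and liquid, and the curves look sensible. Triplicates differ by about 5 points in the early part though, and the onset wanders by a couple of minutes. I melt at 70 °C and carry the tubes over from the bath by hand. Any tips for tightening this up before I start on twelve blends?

The hand transfer is the likeliest source, since small differences in cooling shift nucleation and show up most on the steep early part of the curve. Put the bath beside the magnet, carry one tube at a time, wipe it the same way, and start acquisition at a fixed time after lifting it out, say 10 seconds. Weigh the same amount into matching tubes, about 2 g for 10 mm ones, keeping the fill within the coil.

Next, erase any crystal memory with 15 minutes at 80 °C, then hold for 10 minutes at 60 °C. Melt and mix the whole stock before dispensing, because palm oil separates in storage.

Hot tubes can also warm the probe, so leave a fixed recovery gap and log a dummy tube with a thermocouple in the oil. If cooling is slow or variable, add a timed minute or two in a stirred 15 °C bath before insertion, provided that still catches the onset.

To see what's left, run one tube three times and compare it with three separate tubes. If total solids agree but α and β′ don't, fix the component decay shapes across runs, as the split is poorly determined at low solids. Some onset scatter is inherent, so define onset at a threshold such as 2% solids, randomise the twelve blends, and include plain palm oil each day.

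Even a repeatable split can overstate α, since that term absorbs whatever a single β′ shape misses. The size of this in palm oil is uncertain, so check an early and a late time by diffraction before starting the blends. If they disagree, try adding a CPMG train and fitting a range of shapes per phase, with α tightly restricted.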